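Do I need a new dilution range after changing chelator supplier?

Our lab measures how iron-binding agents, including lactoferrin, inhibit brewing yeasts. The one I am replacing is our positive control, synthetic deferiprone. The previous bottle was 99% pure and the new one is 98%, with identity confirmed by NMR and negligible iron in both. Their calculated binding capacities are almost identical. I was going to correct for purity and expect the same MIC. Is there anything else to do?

Keep your existing range. Equal binding capacity can mislead with lactoferrin, because preparations differ in protein fragments that may be far more antifungal than the intact molecule. That is when you would profile fragments and vary source and iron separately.

Deferiprone is a single, defined small molecule and cannot release such peptides. Divide the mass you need by 0.98, prepare the stock as before, and run your normal control plate with the same medium and endpoint. Accept an MIC within one twofold dilution of the usual value.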